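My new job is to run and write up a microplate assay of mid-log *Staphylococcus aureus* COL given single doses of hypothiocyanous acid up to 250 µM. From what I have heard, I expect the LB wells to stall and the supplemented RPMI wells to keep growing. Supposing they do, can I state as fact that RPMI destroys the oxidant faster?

These curves arise from cells scattering light, so the reader records growth without measuring the remaining oxidant. At about 135–250 µM, COL cultures stall for one to two hours in LB, with no notable delay in RPMI, though I should confirm that in wells.

The reason is unknown. Faster oxidant loss and greater tolerance of RPMI-grown cells could produce identical traces. To test faster loss, I would need to follow the oxidant for 30 minutes in both cell-free media against medium blanks. I will report whatever difference appears and describe its cause as unresolved.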